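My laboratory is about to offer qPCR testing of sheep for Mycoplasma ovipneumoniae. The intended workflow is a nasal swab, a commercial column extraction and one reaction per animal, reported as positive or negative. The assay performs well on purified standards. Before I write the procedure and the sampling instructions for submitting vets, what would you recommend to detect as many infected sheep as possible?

Make two changes. Specify two reactions per animal, one with neat DNA and one with a 1:10 dilution, and report specific amplification in either. For a dye assay, require the right melt peak. Purified standards cannot show the inhibition that persists in column extracts of nasal swabs, and it can be severe enough that neat testing finds only a small fraction of the positives that dilution does.

Also tell vets to submit nasopharyngeal swabs wherever practical. These offer more of the organism, less background DNA and less interference with amplification. The majority of carriers can escape nasal testing even at 1:10, so reports should say that a nasal negative does not exclude carriage.

Use your early submissions to validate this, as the benefit is not well established across hosts, master mixes or probe assays. Work out Cq(diluted) − Cq(neat), reading values clearly below 3.3 as inhibition, and compare the numbers detected exclusively by each reaction. If the difference stays around 3.3 and dilution contributes no extra cases, neat DNA alone is appropriate.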